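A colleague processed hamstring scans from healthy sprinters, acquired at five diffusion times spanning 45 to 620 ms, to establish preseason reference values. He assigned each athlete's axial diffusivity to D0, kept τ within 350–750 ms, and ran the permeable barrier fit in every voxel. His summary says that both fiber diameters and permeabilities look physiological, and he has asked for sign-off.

I would request a rerun. Arbitrary parameters also look physiological, and his D0 is probably excessive, depressing diameter and elevating permeability. His τ window won't undo the diameter bias.

He should fit regional mean radial curves with nothing fixed, then find the squad's ratio of D0 to axial diffusivity averaged above 50 ms, likely around 0.9. Each athlete's axial value should be scaled accordingly before remapping, with τ bracketing the regional estimates. Permeability should come out of the reference table, because it largely echoes the imposed D0 and window.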